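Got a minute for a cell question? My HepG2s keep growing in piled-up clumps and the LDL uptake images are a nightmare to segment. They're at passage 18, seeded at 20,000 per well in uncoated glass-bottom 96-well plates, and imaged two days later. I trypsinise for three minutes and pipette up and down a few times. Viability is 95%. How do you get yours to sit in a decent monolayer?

Coat the glass with collagen I first. HepG2s attach poorly to bare glass, so they stick to each other instead. Use 50 µL per well of 50 µg/mL rat tail collagen in 20 mM acetic acid, leave it for an hour at room temperature, and rinse twice with PBS.

You are probably seeding clumps too, as three minutes of trypsin is short for these cells. Rinse with calcium-free PBS, give them 5 to 7 minutes in 0.25% trypsin-EDTA at 37°C, and avoid tapping the flask, which releases sheets. Quench, pipette firmly 10 to 15 times with a P1000, and pass through a 40 µm strainer. Check for mostly single cells when you count.

Try 10,000 to 15,000 per well, and rest the plate on the bench for 20 minutes before incubating so they settle evenly. One plate comparing coated and uncoated wells at 10,000, 15,000 and 20,000 should settle it. Keep the density fixed afterwards, because confluence affects LDL uptake. Your passage number and viability are fine.

If they still pile up, try Accutase, image at 24 hours if your treatment allows, or switch to collagen-coated optical polymer plates. Even happy HepG2s form flat islands, so segment outwards from Hoechst-stained nuclei using a whole-cell stain, or measure LDL signal per island and divide by the nuclear count.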